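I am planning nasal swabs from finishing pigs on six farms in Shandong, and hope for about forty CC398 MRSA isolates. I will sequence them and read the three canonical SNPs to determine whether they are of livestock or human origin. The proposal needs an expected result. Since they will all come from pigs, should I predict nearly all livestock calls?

I should be ready for many "human" calls, even a majority. The SNPs mark just the classic livestock branch, and most Chinese livestock CC398 available by 2019, including pig MRSA, lies outside it, mainly in a separate, mostly animal clade. My farms will show how common that clade is here. A human call alone won't implicate workers. I will look for tet(L) together with an incomplete immune evasion cluster (scn, chp, sak) as support for livestock association, and assign sources only after placing my isolates in a tree with regional animal and human genomes.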